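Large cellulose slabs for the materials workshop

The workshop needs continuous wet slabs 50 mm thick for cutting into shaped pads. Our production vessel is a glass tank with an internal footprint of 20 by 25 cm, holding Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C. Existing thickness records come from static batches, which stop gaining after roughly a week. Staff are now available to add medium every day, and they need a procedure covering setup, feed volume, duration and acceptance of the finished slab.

1. Cut a support from woven stainless steel mesh with an aperture close to 1 mm. Do not rely on gentle feeding alone. An unsupported pellicle grows heavy enough for even a 1 mm feed to cover it, and a fresh one then forms overhead, eventually filling the tank with separate sheets.

2. Verify the aperture before sterilising the mesh. The hold comes from cellulose growing through the holes. A fine weave of around 0.2 mm leaves the pellicle lying unattached, whereas a 2 mm weave embeds so firmly that harvest losses rise.

3. Suspend the mesh from the rim so that it is level and cannot shift. Leave 50 mm above it plus a generous air space, because the slab grows upward.

4. Add inoculated medium until the meniscus meets the mesh. Cellulose forms at the air surface, so mesh set deeper will miss the first pellicle.

5. Wait for that pellicle, then deliver 50 mL over it daily without moving the mesh. This supplies a 1 mm layer. For other tanks, use volume in mL = 0.1 × internal area in cm².

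6. Log thickness each day. Book about two months of feeding, since daily growth is usually a little below 1 mm.

7. Look through the glass for liquid between layers. If you find any, check the hold on the mesh before anything else, because smaller feeds are not known to replace anchoring. Then lower the feed if medium continues to pool.

8. Peel off the slab, wash it and cut down through one edge. Visible banding passes if it is bonded. Sheets that slip over each other fail, whatever their total height.

9. Recheck the settings whenever strain, medium or temperature changes, as the evidence behind them is narrow. Bracket both aperture and feed, and score attachment, delamination and residue. Include an equally fed vessel without mesh to see the support's effect.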